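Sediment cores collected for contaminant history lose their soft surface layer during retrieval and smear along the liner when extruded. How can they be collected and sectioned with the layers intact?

Use a wide corer, lower it slowly, and extrude vertically on site. A multicorer preserves the surface best. From a small boat, use a gravity corer with a clear liner about 9 to 10 cm wide and a top valve that stays open on descent, limiting the bow wave. In shallow water, push cores in by hand.

- Retain 10 to 20 cm of overlying water and cap the bottom before it leaves the water. Keep only cores with clear water above a sharp interface.
- Keep the core upright and siphon off the water, finishing with a syringe. If it must travel, gel the last water with sodium polyacrylate, after checking it for analytical interference.
- Push upward with a close-fitting piston, ideally screw driven, slicing into a ring at 0.5 to 1 cm near the top and 2 cm lower down. Pipette or spoon off the soupiest layers.
- Discard the outer 5 mm or so of each firm slice, since some wall smear is unavoidable, and clean tools between slices.

For very watery or gassy sediment, use a freeze corer and section it frozen, though this rules out porewater work.

Take a spare core, and count the top slices promptly for beryllium-7. Finding it is good evidence that you captured the surface.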